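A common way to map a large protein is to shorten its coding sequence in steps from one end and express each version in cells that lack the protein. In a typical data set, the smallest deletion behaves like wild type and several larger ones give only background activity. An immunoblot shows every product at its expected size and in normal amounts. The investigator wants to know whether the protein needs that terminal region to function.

Such data can arise in two ways. The deleted residues may be needed, or the cuts may leave part of a folded region that misfolds, misdirects the protein or inhibits the rest. Nested deletions can all share this defect, and an immunoblot does not report folding. Activity may therefore return when a longer deletion removes the remnant.

1. Estimate the region's boundary from structure, prediction or conservation.
2. Delete the entire region, using several nearby endpoints, even though shorter deletions failed.
3. Truncate from the opposite end so that each half is tested alone.
4. Assay all constructs, including mislocalized ones, under conditions that distinguish weak activity from a null control.
5. Plot percentage of wild-type activity against endpoint, and confirm any recovery in independent isolates.

An active remainder shows that the region is dispensable in this assay, although any reduction should be reported. Failure at several complete endpoints supports a requirement, particularly if the remainder accumulates and still binds a partner. How often recovery occurs is unknown, so each protein must be tested.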